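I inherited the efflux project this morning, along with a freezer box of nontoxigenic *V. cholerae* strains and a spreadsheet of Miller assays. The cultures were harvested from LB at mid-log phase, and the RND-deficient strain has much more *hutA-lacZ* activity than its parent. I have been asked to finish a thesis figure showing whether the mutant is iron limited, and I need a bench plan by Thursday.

The only readout is *hutA*, which CpxR induces when efflux fails. That makes envelope stress my leading explanation. I cannot settle this with iron supplements or a *vibF* knockout, since each also switches Cpx off.

I'll assay *irgA*, *tonB1* and *vibF* fusions alongside it, using both strains and their *cpxR* deletions. I expect those three to be level and the *hutA* excess to disappear without CpxR. If so, my legend will report no evidence of limitation in LB. Several increases surviving the deletion would point me back to Fur.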